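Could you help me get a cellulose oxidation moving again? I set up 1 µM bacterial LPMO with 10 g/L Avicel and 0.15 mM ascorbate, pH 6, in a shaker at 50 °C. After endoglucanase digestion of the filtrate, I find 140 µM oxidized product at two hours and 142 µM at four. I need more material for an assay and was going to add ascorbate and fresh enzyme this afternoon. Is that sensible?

Yes, go ahead. Extra ascorbate can be counterproductive when the enzyme has failed with plenty of reductant left, which you would suspect if product were only a fifth to a half of the starting ascorbate. You made 142 µM from 150 µM, however. At about one ascorbate per cleavage, your supply is essentially spent, and new enzyme would have nothing to drive it. Restore the ascorbate, add your original dose of copper-loaded enzyme, and sample again after a couple of hours to confirm that product is rising.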